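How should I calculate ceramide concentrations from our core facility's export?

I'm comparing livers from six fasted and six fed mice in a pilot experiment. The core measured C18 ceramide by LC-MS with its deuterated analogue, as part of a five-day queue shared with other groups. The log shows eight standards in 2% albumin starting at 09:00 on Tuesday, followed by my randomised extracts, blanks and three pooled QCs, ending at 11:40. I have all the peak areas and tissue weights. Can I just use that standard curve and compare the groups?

Most people would fit that one curve and read all twelve samples from it, and that is the right choice here.

The five-day queue would matter if your own injections were scattered through it. Over days, calibration slopes can move even with a co-eluting deuterated standard, particularly for sphingolipids such as ceramides. You would then need a curve per plate and would use whichever acceptable one was closest in time. Your log puts everything between 09:00 and 11:40 on one morning. What the instrument did during the rest of the week has no bearing on your calculation.

Start by dividing each analyte area by the internal standard area from the same injection. Call this ratio R.

Next, fit the standards to R = a + bC, where C is concentration, using weights of 1/C. For a pilot, look for r² above 0.99 and six or more standards that back-calculate to within 25% of their assigned values. Make sure the blanks are negligible and your samples lie inside the calibrated range.

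Since the albumin supplies no analyte, convert the samples and QCs with C = (R − a)/b. Give the QCs their usual check. They should show no obvious trend, and their standard deviation should be no more than 25% of their mean.

Ask the core whether standards and homogenates were extracted with the same volumes and amount of internal standard. If so, multiply C by the total homogenate volume and any dilution factor, then divide by the mass of tissue homogenised.

Finally, plot all twelve values and compare the groups with Welch's t-test, taking logs if the spread grows with the mean. Treat each mouse as one observation, and report the difference or fold change with its confidence interval. You don't need to request any further calibration.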